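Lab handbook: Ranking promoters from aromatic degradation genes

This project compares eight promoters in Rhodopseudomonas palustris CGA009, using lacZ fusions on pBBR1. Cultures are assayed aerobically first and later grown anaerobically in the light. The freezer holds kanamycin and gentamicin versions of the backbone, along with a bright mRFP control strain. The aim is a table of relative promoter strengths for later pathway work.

A quick ranking could label a promoter weak when most of the cells simply lack its plasmid. Kanamycin holds the pBBR1-mRFP control as well as gentamicin does, but with lacZ cargo or an RSF1010 origin it can leave less than one plasmid per chromosome. Start with gentamicin at 300 µg/mL.

1. Challenge wild type with each drug under assay conditions. Note when growth stops, then plate drug-free and wait ten days. Good selection acts quickly and leaves nothing to recover. Expect kanamycin to take at least twice as long.
2. Reverse the marker cassette, or separate it from lacZ with an rrnC or tonB terminator. Read-through can otherwise inflate activity severalfold.
3. Pilot one real fusion with the final origin and marker. This is the essential precaution, because the bright control can conceal a failure specific to lacZ.
4. Prepare total DNA at mid-exponential phase and run qPCR for the marker and dxs, with standard curves at 90–110% efficiency. Divide marker copies by dxs copies. A value below one signals poor maintenance, however well the culture grows.
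5. Compare independent transformants and revived stocks, and examine any fluorescent versions by flow cytometry. Averages hide dark cells, which can make up about a fifth even with well-maintained pBBR1.
6. Repeat the checks phototrophically, because copy number can shift greatly. Use LacZ activity or RT-qPCR, as mRFP needs oxygen.

If a construct fails, replace its marker first. Doubling the dose slows growth without established benefit. Integration into the native plasmid is another option, provided you verify segregation at that site in each growth mode.

The evidence rests on few replicates in one strain. Weak killing is an unproven explanation, and gentamicin's phototrophic maintenance advantage is inferred, so do not skip step 6. Kanamycin constructs that pass may stay in use.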